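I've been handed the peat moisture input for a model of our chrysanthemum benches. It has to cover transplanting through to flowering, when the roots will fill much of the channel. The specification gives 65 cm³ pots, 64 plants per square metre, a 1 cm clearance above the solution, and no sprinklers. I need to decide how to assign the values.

A simple drying curve would treat the clearance as a permanent break in the water path. But a break stops being one when wet fibres cross it and cohere, because the pores between them fill by capillarity. Whatever sits on top then approaches equilibrium with the liquid below.

For peat linked by roots, that means only about 0.1 kPa of suction per centimetre of height, so near saturation if supply keeps up with losses. My curve could run 40 percentage points too low.

I need separate states, then. Chrysanthemum pots can dry below 30% before roots cross, yet exceed 70% once as few as three cling into a bundle. I have no grounds for making every pot switch eventually, so the proportions must come from the bench.

Just after transplanting, and again after establishment, I'll count unconnected, separate-root and wet-bundle pots without disturbing them. I'll oven-dry some of each and use 100 × grams lost / 65. The model will carry each class's frequency and moisture, with bundled pots provisionally at 70% or more and the separate-root value left blank until I've measured it.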